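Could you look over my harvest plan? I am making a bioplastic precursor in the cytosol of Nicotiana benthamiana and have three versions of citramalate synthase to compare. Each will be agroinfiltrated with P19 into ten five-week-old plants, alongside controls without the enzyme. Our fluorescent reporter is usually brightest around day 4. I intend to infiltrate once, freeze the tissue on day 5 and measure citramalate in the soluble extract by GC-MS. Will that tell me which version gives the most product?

Your schedule suits this product, so keep it. Harvesting near peak expression causes trouble when the product is poly-3-hydroxybutyrate (PHB) made in the cytosol. That polymer builds up slowly and can be undetectable on day 5, which is why it calls for a second infiltration that day and a harvest on day 13. You are measuring citramalate, a soluble compound made in one enzymatic step, and it can be measured by day 5.

Adjust the enzyme and P19 strains to the same OD600, mix them equally and use the same density for all three versions. Infiltrate mature leaves of similar age and mark the patches. On day 5, weigh and freeze tissue from within the marks, treating the controls identically. Extract with an internal standard and calibrate against pure citramalate.

Check that the signals exceed both the control background and your quantification limit. Then compare product per gram of tissue, counting each plant as one replicate. You have no reason to add another infiltration or eight more days.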